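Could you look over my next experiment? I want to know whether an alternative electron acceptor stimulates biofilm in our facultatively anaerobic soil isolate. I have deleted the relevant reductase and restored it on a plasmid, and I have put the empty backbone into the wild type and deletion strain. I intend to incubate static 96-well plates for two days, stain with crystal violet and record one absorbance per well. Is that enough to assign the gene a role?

A single absorbance could miss the phenotype. Anaerobic respiration may add biofilm chiefly at the bottom, whereas the backbone alone can produce an air–liquid ring heavy enough to obscure a twofold effect. Whether your isolate does this needs testing.

First, put untransformed wild type and deletion strains beside your three plasmid carriers, all with and without acceptor. That pair tests the gene free of vector and selection effects.

Second, and most importantly, image the dry, stained wells from the side and underneath before solubilizing. Give ring and bottom their own scores, designating the bottom response as your main outcome in advance.

Third, let the images decide the readout. Modest rings or a large effect permit ordinary totals. If rings dominate or vary by strain, measure background-corrected bottom staining in uniformly lit images, excluding the walls. Then ask whether acceptor raises it more in wild type than in the mutant.

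Finally, assay the reduced product to establish that complementation restores respiration. Flat totals from heavily ringed wells leave your question open.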